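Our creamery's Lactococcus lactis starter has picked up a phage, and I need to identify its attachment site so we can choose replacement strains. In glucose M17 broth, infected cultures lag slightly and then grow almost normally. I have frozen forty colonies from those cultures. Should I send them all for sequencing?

Hold the sequencing. Cells may display little receptor in that broth, letting sensitive survivors outnumber mutants. Record growth with and without phage in M17, lactose M17 and a defined lactococcal medium, starting at 10⁵ CFU/mL and one phage per cell. Divide infected by uninfected curve area, and pick a medium giving a low ratio and visible clearing. Select afresh there, keeping that medium for precultures, streaking, resistance tests and adsorption assays. Support for this is limited and varies between labs, so confirm that your new survivors resist while the parent clears.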